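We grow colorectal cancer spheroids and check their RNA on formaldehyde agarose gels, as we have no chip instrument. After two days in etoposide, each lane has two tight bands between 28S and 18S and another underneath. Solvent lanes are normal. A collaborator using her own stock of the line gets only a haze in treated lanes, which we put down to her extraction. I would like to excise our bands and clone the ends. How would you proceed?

Hold off on cloning, because your collaborator's haze may be the true drug response. Uninfected cells usually break rRNA into a broad spread of sizes after chemotherapy, whereas Mycoplasma can shift the pattern to a handful of tight bands. That difference lies in the RNA, so it applies to gels too.

Start by sending material from the spheroid cultures behind both sets of gels for Mycoplasma PCR. Normal solvent lanes cannot clear them. If yours is positive, obtain clean cells, or cure and retest, and treat again. Losing the bands and gaining a haze would point to infection. It is uncertain how widely this effect holds across lines and drugs, so that repeat is your real evidence.

Meanwhile, ask her to extract several doses and time points together with untreated spheroids. Haze that deepens with exposure while controls remain intact is unlikely to come from her technique. Include it in any densitometry.

Clone the ends only if clean spheroids still give the bands, as they might through apoptosis, for example.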